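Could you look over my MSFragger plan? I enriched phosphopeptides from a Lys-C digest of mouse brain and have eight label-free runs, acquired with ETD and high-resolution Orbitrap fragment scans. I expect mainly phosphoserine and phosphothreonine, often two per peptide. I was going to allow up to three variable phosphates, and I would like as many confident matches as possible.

Your plan suits these data. Variable phosphate loses matches in HCD at a normalized collision energy of around 35 or above, where most phosphates detach and searching solely with labile mass offsets works best. You used ETD, which cleaves the backbone while largely preserving modifications, so your fragments should have the masses a conventional search predicts.

Keep 79.96633 as a variable modification on S, T and Y, with up to three per peptide. Search c and z ions, filter to 1% FDR and localize the sites as you normally would.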